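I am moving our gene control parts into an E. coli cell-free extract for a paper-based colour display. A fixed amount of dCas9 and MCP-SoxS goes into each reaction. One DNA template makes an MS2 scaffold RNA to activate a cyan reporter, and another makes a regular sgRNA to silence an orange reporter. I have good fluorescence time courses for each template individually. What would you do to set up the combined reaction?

I would redesign the silencing template first, so that both RNAs carry an identical MS2 scaffold. In living E. coli, regular sgRNA appears to take dCas9 away from scaffold RNA, even when it has nothing to target. Simply mixing your templates could therefore cost much of the cyan signal.

Use a backbone such as b2 with one 3′ MS2 hairpin, and let placement decide the job. Activation needs a site roughly 81 bases before the transcription start. Silencing needs one downstream of the promoter, where recruited SoxS does not prevent repression. Add enough MCP-SoxS to serve both RNAs, watching for higher background, and keep template doses modest because matched guides can also fill all the dCas9.

Evidence from cells is mixed and may not transfer to extract, so check directly. Run neither guide, each one and the pair, holding total DNA constant. Confirm that orange is silenced. Then substitute a silencing guide with no target. Cyan should stay unchanged. If it declines, use less silencing template and recheck orange.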